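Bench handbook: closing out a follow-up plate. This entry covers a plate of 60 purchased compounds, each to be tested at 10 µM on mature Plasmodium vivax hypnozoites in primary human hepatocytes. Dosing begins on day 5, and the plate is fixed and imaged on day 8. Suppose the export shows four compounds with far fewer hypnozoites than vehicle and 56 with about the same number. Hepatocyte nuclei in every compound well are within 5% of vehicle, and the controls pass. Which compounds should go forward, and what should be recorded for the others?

Send the four hits for confirmation and record the other 56 as negative in this assay. The parasite counts can be used as usual.

1. Look at the host nuclei column before signing off. In this assay, hypnozoite counts often climb back at doses that harm the hepatocytes, so an active compound can look inactive. Wells that have lost about 20% or more of their nuclei are therefore unresolved and need testing at lower doses. Every well here is within 5% of vehicle, so none falls into that group.

2. Calculate inhibition in the normal way, as 100 × (1 − compound count ÷ mean vehicle count). Use the vehicle wells from the same plate, since they share its cells, infection and staining. No wells need to be excluded for toxicity.

3. Apply the usual hit threshold. Toxic doses can also lower parasite counts and create false hits, even with only 15–20% nuclei loss. These four wells are well clear of that range, so they are reasonable candidates.

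4. Confirm the four in a dose response. Run twelve doses in threefold steps down from 50 µM, in duplicate, and count nuclei along with parasites. A single well only nominates a compound, and the series will show whether its inhibition is reproducible at doses that spare the host.

5. Leave the 56 negatives off the retest list. When a compound is nontoxic at 10 µM, a single-dose negative usually holds up in the day-8 dose response. Titrating them all would spend scarce hepatocytes and parasites for little likely return.

6. Enter each negative as "inactive at 10 µM, day-8 count, host nuclei intact." The endpoint belongs in the record because this assay can miss drugs such as primaquine and tafenoquine. Then close the plate and book the four confirmations.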